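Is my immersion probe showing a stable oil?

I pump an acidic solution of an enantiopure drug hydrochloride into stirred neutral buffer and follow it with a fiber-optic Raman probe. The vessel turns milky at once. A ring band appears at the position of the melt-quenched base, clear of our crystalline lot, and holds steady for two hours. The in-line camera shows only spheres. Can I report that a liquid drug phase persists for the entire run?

You could end up reporting two hours of liquid when the drug crystallized within minutes. Your band argues against the form in your reference lot, but another polymorph can share the melt's position. Droplets can also crystallize without losing their shape. Above all, you need an independent test of order.

1. Withdraw separate samples from the inlet region, milky bulk and any deposits, for example at 2, 10, 20, 60 and 120 minutes. Measure immediately while wet, looking both inside and outside the spheres. Log pH, since drift can redissolve material.

2. Compare whole spectra with the salt, crystalline base and melt, including the C–H region at 2850–3100 cm⁻¹. Average about five differently oriented reference crystals, because orientation changes intensities but not positions. Shifts or new shoulders relative to the melt suggest another form.

3. Whatever those spectra show, image by second harmonic generation (SHG). Enantiopure crystals lack an inversion center and can give a signal, whereas amorphous material gives no bulk signal. Exclude fluorescence by confirming a narrow peak at half the excitation wavelength. Overlay a Raman image, preferably stimulated Raman for speed, because crystalline salt may also light up.

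4. Rotate the polarization before trusting a dark particle, as it may be unfavorably oriented. Without SHG equipment, use polarized microscopy or diffraction. You would also need those for centrosymmetric crystals, which many racemates form.

5. Confirm any suspected polymorph by powder X-ray diffraction, bearing in mind that drying may change it. Repeat the transfer, because separate runs can give different forms or mixtures.

Claim an amorphous phase only for places and times with both a full spectral match and no detectable order. Evidence for this misassignment is thin and does not establish how common it is, so let these checks decide for your compound.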